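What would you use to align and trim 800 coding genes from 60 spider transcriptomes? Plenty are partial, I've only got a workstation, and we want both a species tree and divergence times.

I'd align the proteins with MAFFT, back-translate to codons and trim lightly with trimAl. Use L-INS-i (--localpair --maxiterate 1000), which copes well with partial sequences, and run one gene per core. Expect hours to a day on a workstation. This assumes you have orthologues with one isoform per species; otherwise run TransDecoder and OrthoFinder first.

Where a gene has many short fragments, align the near-complete sequences first and add the rest with --addfragments. Have trimAl trim and back-translate together, using -gt 0.3 with -backtrans and the matching coding sequences. That keeps columns present in at least 30% of sequences, whereas strict Gblocks settings would discard much of your good data. Then drop sequences under about 75 amino acids and genes with fewer than half the species. MACSE is a better, slower aligner if frameshifts are common, and running PREQUAL before alignment helps if transcripts contain mistranslated stretches.

Build gene trees in IQ-TREE with -m MFP -B 1000, remove suspiciously long tips with TreeShrink, and redo the affected genes. Estimate the species tree with weighted ASTRAL, which downweights poorly supported branches, and compare it with a partitioned concatenated analysis. Across spider families, use amino acids or first and second codon positions, because third positions saturate. Within a genus or young family, keep all three.

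For dates, run MCMCTree with approximate likelihood on the fixed topology, using 100–200 well-sampled, clocklike genes chosen with SortaDate. Use an independent-rates clock, a few partitions, well-justified fossil minima and a soft root maximum. Check the priors with a run without data, then confirm that two chains agree, with effective sample sizes above 200. RelTime is a good alternative if you need dates quickly. Alignment and filtering can shift branch lengths, and so ages, without changing relationships. How much varies, so unless fossils tightly bracket your key nodes, re-date those genes with a second aligner and, separately, without the least complete species, and report the spread alongside the credible intervals.

Before committing, inspect twenty alignments in AliView and screen for near-identical nucleotide sequences in distantly related species. Cross-contamination is common among transcriptomes sequenced together, and trimming won't catch it.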